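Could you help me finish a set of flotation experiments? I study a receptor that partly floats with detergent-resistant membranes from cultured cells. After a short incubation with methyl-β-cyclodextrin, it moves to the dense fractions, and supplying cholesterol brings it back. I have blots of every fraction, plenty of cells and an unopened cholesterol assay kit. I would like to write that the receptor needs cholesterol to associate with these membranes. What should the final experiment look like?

Build it around measuring phosphatidylcholine and sphingolipids as well as cholesterol. Cyclodextrin can extract all three, and a mild treatment can displace a protein while bulk cholesterol appears unchanged. Added cholesterol might then restore membrane order by compensating for other lipids. Neither your kit alone nor your rescue can tell you everything that was removed.

1. Set up vehicle, treated, add-back and time-matched recovery dishes alongside those for gradients. Recovery without added cholesterol shows whether the receptor returns unaided. Do at least three independent experiments.
2. Wash and homogenize the cells without detergent, remove nuclei, and pellet membranes at 100,000 × g for one hour.
3. Assay protein and cholesterol. Blot total receptor and flotillin to distinguish movement from loss.
4. Extract lipids from every condition with chloroform and methanol. Quantify phosphatidylcholine and sphingolipids by mass spectrometry, or by thin-layer chromatography with standards and linear-range densitometry.
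5. Express each lipid per milligram of protein, and calculate fractional loss as 1 − treated/vehicle. Percentages of total lipid can mislead because losing one class inflates the rest.
6. Run the gradients even if cholesterol has not fallen. For the receptor and flotillin, divide buoyant signal by the signal across all fractions.

If cholesterol alone falls, and add-back returns both it and flotation to baseline, your interpretation is supported. If other lipids fall, write that association was "cyclodextrin-sensitive and reversed by cholesterol loading." Look for excess cholesterol or persistently low levels of other lipids after add-back, since either could indicate compensation. To establish cholesterol's role, reduce its synthesis and look for the same shift.

Results differ among laboratories, and similar treatments often do remove substantial cholesterol, so check which lipids fall in your cells. Bear in mind that bulk measurements can miss a loss confined to the plasma membrane.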